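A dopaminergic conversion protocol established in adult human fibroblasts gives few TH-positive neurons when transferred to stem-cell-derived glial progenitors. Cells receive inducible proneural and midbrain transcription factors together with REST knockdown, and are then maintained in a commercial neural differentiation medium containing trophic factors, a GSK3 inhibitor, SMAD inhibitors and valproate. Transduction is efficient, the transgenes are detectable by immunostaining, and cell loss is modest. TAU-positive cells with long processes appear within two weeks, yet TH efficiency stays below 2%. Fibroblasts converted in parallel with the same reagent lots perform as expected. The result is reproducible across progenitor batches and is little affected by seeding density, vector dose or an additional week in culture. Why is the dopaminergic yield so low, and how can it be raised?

The likeliest explanation is that a medium tuned to fibroblasts makes glial progenitors neuronal without fully specifying dopaminergic identity. The controls argue against reagents, delivery and timing, leaving three main causes, with the first well ahead.

1. The medium is probably unsuitable. The inhibitors help fibroblasts convert but lower TH yield in glial progenitors, especially the GSK3 inhibitor CHIR99021. The base matters too, with NDiff227 a poor choice. From day 3, use Neurobasal with B27, keep the inducer and trophic factors, and omit the GSK3 inhibitor, SMAD inhibitors and valproate. Cells that are already neural may need less help, though the mechanism is uncertain.
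2. The factor combination may not suit these cells, which often have forebrain or spinal identity. If changing medium fails, add FOXA2 if absent, since it cooperates with NURR1, and then try LMX1B and OTX2 at constant total vector dose.
3. Proneural activity may dominate, driving differentiation before the midbrain factors act. Lower the ASCL1 to NURR1 ratio, which changing the overall dose does not test.

The best medium may vary by line, so cross both bases with full cocktail, no GSK3 inhibitor and no cocktail, keeping fibroblasts in their usual medium as the positive control. At days 14 and 21, count TH both per neuron and per cell plated, since TAU alone can hide the difference. Abundant GABA-positive neurons would suggest an alternative fate, whereas endogenous midbrain markers without TH would favour adding 0.5 mM dibutyryl cAMP and 200 µM ascorbate.

Confirm any gain with VMAT2, DAT and dopamine release. Check Ki67 and GFAP too, as the simpler medium leaves more glia dividing. If yield remains low and a glial origin is not essential, floor-plate differentiation is more dependable.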